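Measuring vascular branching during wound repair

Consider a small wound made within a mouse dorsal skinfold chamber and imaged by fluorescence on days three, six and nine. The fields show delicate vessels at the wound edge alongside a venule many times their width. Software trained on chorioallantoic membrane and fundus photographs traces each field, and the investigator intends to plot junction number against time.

The broad venule deserves attention first. Software trained on other image types may render it as a mesh and count individual forks several times. Junction totals can then be around tenfold too high, although length agrees and the tracing looks tidy. Mark the widest vessels' forks by hand before viewing the overlay, then compare at high magnification. Each vessel should have one centerline, and each fork one marker. Where internal loops or repeated markers are frequent, count manually or retrain. The error's size is poorly established, so check every time point.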